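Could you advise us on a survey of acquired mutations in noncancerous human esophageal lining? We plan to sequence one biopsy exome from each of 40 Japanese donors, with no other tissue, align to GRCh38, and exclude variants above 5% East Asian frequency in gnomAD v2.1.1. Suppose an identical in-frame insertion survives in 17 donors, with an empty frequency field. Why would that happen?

It could be a common inherited allele. In tumor-only exomes on GRCh38, an older gnomAD annotation can miss very common alleles, leaving them looking like recurrent mutations. The direct evidence is a single insertion in that cancer setting, so treat this as a risk to check in your biopsies.

An empty field does not mean rare, since an allele can be uncovered, uncalled or represented differently. Liftover might contribute, but that explanation is unconfirmed.

First normalize the calls and annotate them with v4.0 or later alongside the old release, keeping blanks distinct from zeros. Tag variants above 5% in any ancestry-matched source, including gnomAD exomes, gnomAD genomes and a Japanese panel. Protect known somatic hotspots and retain the tagged records, because extra removals are not necessarily germline.

If the insertion is quality-flagged, sparsely genotyped or common only in exomes, review it as a possible artifact. If it survives but most carriers show allele fractions of 40–60%, seek matched blood. If it passes quality filters and is common in genomes or local normals, exclude it from your mutation counts.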